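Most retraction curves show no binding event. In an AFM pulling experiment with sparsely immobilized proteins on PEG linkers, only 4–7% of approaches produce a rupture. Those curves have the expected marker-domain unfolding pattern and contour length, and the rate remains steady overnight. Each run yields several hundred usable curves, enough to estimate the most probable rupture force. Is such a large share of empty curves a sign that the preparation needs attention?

No, a 4–7% hit rate is just what you want from a sparse surface. Keeping binding rare is how you make sure that most ruptures come from one molecule. If attachments follow Poisson statistics, only about 2–4% of your successful approaches should involve more than one tether, whereas at a 30% hit rate it would be about 17%.

Your other observations support a healthy preparation. The marker unfolding pattern and contour length show that you are pulling the intended construct, and the steady overnight rate shows that the tip and surface are staying active. Since each run gives enough curves, I would keep the protein density and contact time as they are.

For the analysis, apply the same fingerprint and contour length criteria to every run, and discard the occasional double tether. Take the loading rate from the slope of force against time just before rupture, because the PEG and unfolded protein make the system softer than the cantilever alone. Report that rate with the most probable force, a bootstrap confidence interval and the fraction of curves accepted. If you have no specificity control yet, block with free ligand at the end of a run.

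If you later need more events, for example to cover five or six pulling speeds, collect for longer and interleave the speeds. When comparing variants, use the same cantilever where possible, since calibration differences of around 10% can hide a real change in force.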